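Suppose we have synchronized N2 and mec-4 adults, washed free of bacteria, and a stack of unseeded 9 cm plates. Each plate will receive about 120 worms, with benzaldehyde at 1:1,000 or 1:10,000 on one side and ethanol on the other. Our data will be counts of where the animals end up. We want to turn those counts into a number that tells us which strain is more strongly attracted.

A worm's destination depends on the gradient it meets once it is free to crawl. Let odor be applied at time w after plating, and let the worm leave its clump at time d. Its first usable gradient has age max(0, d − w).

For N2, d is nearly zero, whereas for washed mec-4 it is about 15 minutes. With the customary w = 0, mutants therefore start in an older, more dissipated gradient. Neither scoring time nor exclusion of the origin appears in the expression, so neither removes the difference.

The ages match when w is at least the larger d. Hence, wait 15 minutes for both strains, confirm dispersal, and then add odorant and ethanol.

Worms wandering before then must not be trapped, so withhold azide until 5 minutes after the odorant. Slow animals need time to arrive, so allow an identical period exceeding 2 hours. Animals reaching neither spot would dilute the index, so use only those paralyzed in equal areas at the spots: (odor − control) / (odor + control).

This argument predicts a bias without measuring it, and the 5-minute interval is simply a practical choice. Check d by watching your own strain.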